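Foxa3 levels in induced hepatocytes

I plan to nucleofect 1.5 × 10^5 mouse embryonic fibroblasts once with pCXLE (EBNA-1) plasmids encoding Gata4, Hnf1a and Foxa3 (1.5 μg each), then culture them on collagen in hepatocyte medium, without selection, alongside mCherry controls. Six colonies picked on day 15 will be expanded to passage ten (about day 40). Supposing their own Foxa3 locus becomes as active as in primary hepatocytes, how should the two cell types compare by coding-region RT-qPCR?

I start with the sources of Foxa3 RNA. Coding-region primers will count both endogenous and plasmid transcripts, so I need to know where the plasmid has gone by day 40. EBNA-1/oriP vectors can persist in human cells, but they replicate poorly in mouse cells. Without selection, colony formation and ten passages should dilute the input enormously, and the early transcripts will have long since decayed.

Could a copy have integrated? That is uncommon per transfected cell, although picking converted colonies could enrich for it, and one active CAG-driven copy could noticeably raise a clone's total. However, it would have to be the Foxa3 cassette, intact and unsilenced, and a fully active endogenous locus leaves little advantage in keeping it on. I would allow for an occasional high clone rather than an excess across all six.

At extraction, residual plasmid or genomic DNA could accompany the RNA and amplify, but DNase and a no-RT reaction cover that. The endogenous message is the same in both cell types, so it should be recovered and copied alike.

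I therefore expect roughly equal Foxa3 levels in the induced and primary hepatocytes, using reference genes stable across both. I would check any conspicuously high clone with vector-specific PCR.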